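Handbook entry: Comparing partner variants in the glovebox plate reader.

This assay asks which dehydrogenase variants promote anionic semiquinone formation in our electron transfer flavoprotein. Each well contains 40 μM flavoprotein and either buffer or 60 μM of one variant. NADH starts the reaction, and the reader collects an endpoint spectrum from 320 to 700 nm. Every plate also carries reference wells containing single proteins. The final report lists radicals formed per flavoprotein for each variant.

Do not rank variants from the reference wells alone. Fitting handles overlap with NADH and hydroquinone, but association with a partner may also weaken the radical's absorbance. A variant that produces more semiquinone can then appear inactive. Steps 2 and 5 matter most.

1. Make a semiquinone stock by adding dithionite gradually until the 377 nm reading reaches its maximum. Starting with existing radical separates optical changes from formation.

2. Dispense it with each variant at assay concentrations, adding no reductant. Subtract the single-protein spectra after correcting for dilution and liquid depth. Test every variant, because each may bind differently.

3. Investigate any decrease. Use stopped flow for timing, since the reader misses millisecond events. A fast drop points to binding if the partner remains oxidized and electron paramagnetic resonance (EPR) shows no radical loss. The concentration hidden is ΔA/(Δε × path length). For a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹ and a 0.5 cm depth, just 0.015 absorbance represents 5 μM.

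4. Freeze 5–80 μM semiquinone standards and plot their EPR double integrals against concentration. Keep conditions identical and nonsaturating so that area tracks spins. Use an independent spin standard if conversion is incomplete.

5. Freeze matched reaction endpoints for each variant and the buffer control, and quantify them on that curve. Measure resting proteins for background. Expect a width of roughly 13–15 G, and exclude much narrower signals from the product count.

6. Cross-check with a separate time course of the 650 nm charge-transfer band. If all the flavoprotein initially forms that complex and each decay gives two radicals, expect 2 × fractional decay × protein concentration. Other acceptors alter this relationship.

7. Rank variants by EPR yield, remembering that endpoints supply no rates.

Masking has been shown for only one protein pair, and binding may not explain all of it. Where mixed wells match summed references for all relevant redox states, routine fitting is adequate.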